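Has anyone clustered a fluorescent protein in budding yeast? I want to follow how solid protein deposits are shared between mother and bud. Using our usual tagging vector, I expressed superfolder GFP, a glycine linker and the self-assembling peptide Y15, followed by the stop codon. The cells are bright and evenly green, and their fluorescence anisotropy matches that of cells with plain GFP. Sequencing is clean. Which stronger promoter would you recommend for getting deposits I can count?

Move Y15 to the front before you change promoters, so that the order is start, Y15, short glycine linker, GFP, stop. This β-sheet tag can assemble poorly when it forms the very end of a protein. If it has to follow GFP, insert an HA epitope between Y15 and the stop codon.

Your cells already make plenty of protein. Packed fluorophores exchange energy and lower anisotropy, so your unchanged value suggests that little of it is assembling.

The placement advice has narrow support, limited to superfolder GFP and HA in mammalian cells, and the mechanism is unknown. Test it in yeast by running both new layouts beside your original at matched brightness. Include plain GFP and a tag disrupted by a central proline. Look for anisotropy to fall by roughly half, then confirm by pelleting lysates.

Keep superfolder GFP for now, because its weak dimerization probably helps link fibrils into visible spots. A strict monomer can cluster and still look uniform. For more robust deposits, try Y15 in front of tetrameric Azami-Green.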